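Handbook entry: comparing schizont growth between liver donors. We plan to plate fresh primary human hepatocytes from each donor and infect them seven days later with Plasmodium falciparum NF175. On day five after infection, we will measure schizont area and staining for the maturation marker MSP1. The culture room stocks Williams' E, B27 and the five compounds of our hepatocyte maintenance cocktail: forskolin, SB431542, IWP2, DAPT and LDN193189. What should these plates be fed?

These hepatocytes will be a week old at infection. In such cultures, the full cocktail poorly supports both the number and size of P. falciparum schizonts, although IWP2, SB431542 and DAPT each help alone.

1. Make serum-free Williams' E with B27 and omit the cocktail, because its reputation for maintaining hepatocytes is no guide to parasite growth.
2. Add only IWP2, at 0.5 µM. It increases schizont size, DNA content and MSP1, which suits this comparison, though it gives no clear gain in numbers. A project that counts schizonts should use either 10 µM SB431542 or 5 µM DAPT instead, since each raises numbers.
3. Begin the day after plating and refresh daily. Keep this schedule for every donor so that handling differences aren't mistaken for donor differences.
4. Pause treatment for a three-hour inoculation in medium with 10% heat-inactivated human serum.
5. Return to B27 medium with IWP2 afterward, because the benefit disappears if infected cells stay in conventional serum-containing medium.

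Keep every donor's plate on IWP2 alone until fixation on day five.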